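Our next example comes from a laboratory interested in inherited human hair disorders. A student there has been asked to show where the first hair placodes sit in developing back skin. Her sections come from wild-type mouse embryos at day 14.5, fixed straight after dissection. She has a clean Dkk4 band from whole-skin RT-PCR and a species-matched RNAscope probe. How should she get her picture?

Most people would simply hybridise the Dkk4 probe and look for bright epidermal patches, and here they would be right. That plan fails in uncultured human fetal skin, where DKK4 stays around background even with a positive PCR. There you need another placode marker, plus WNT-stimulated explants to prove the probe works. But her sections are from mouse embryos, whose placodes express Dkk4 abundantly. She should run the assay with its ordinary positive and negative control probes, match the stained patches to epidermal thickenings, and take her photographs.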